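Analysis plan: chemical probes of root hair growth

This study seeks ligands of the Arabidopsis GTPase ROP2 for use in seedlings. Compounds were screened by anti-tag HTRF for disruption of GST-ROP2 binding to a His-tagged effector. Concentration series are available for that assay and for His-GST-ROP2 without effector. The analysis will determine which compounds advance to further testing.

Inhibition of His-GST-ROP2 will not be an exclusion criterion, because true ROP2 ligands could cause it. All hits will be held pending dose responses against His-GST. Both controls will share antibodies, buffer and the protein concentration at which His-GST-ROP2 matches the primary signal. Compounds inhibiting His-GST near their primary potency will be excluded. Those leaving it flat will undergo thermophoresis with GST-free ROP2, whatever their dual-tagged result. This binding test is required because the control pattern has unknown predictive value and could also reflect aggregation or denaturation.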